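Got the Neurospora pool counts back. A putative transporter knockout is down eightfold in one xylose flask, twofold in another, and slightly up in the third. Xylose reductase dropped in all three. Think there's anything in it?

Possibly, but I wouldn't call it a hit yet. The average is a drop of a little over twofold, driven mostly by one flask, and three results that scattered are compatible with no effect. Xylose reductase shows that the selection worked in all three, so you have no reason to discard the flask that disagrees.

Look at the raw counts first, since low abundance is the likeliest explanation. If the strain has only a few dozen reads in the starting or control samples, chance differences in inoculation and sampling could produce this whole range. If it has hundreds or thousands, see how much other strains of similar abundance vary. Neurospora clumps readily, and uneven growth can give large swings at any read depth. If plenty of unrelated knockouts drop eightfold in a single flask, yours is probably noise. If they're tight, it becomes more interesting, provided it doesn't also drop on glucose or sucrose.

A real but modest defect is plausible, because Neurospora has overlapping sugar transporters and germlings can fuse and complement one another in a pool. Check whether xylose reductase also dropped most in the first flask and least in the third, which would suggest that the strength of selection varied.

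If the counts are decent or the gene interests you, testing the strain alone is quicker than repeating the pool. Confirm the deletion and that it's a homokaryon, then grow it alongside wild type and the xylose reductase mutant in Vogel's medium, in triplicate at about a million conidia per mL. Use 2% xylose, 0.1 to 0.2% xylose and matching glucose controls, since loss of a high-affinity transporter may only show at low sugar. Take dry weights at an early and a later time, as slow strains catch up once wild type exhausts the carbon.

A repeatable xylose-specific defect would justify complementation and an uptake assay. If it grows normally, I'd move on, unless there's an obvious paralogue to make a double mutant with.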